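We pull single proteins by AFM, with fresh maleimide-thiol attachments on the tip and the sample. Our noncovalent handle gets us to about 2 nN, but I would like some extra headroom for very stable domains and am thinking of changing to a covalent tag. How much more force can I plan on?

Plan on less. A handle that releases lets anchors be stretched repeatedly, which probably strengthens them through ring-opening hydrolysis. A covalent tether is broken on its first pull, while its maleimide adducts are still ring-closed and weaker.

For the highest forces, stay with your current handle. If you must switch, try hydrolyzing both ends in mildly alkaline buffer after coupling, and confirm that your protein tolerates it. The evidence is limited, so measure treated and untreated single tethers at matched loading rates before relying on any particular force range.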